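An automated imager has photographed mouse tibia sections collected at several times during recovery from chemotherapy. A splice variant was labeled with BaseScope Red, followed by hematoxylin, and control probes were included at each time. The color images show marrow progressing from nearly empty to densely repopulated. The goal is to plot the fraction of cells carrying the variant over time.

A quick count could mistake returning crowding for falling expression. Transmitted light equals incident light multiplied by each dye's transmittance. As dark nuclei fill the field, little light remains for red dots to remove, so weak positives can disappear.

Because the deposit fluoresces, emission supplies another readout. Reimage those fields through TRITC/Cy3 before assigning negatives, thresholding against identically imaged negative controls. If F cells are fluorescence-positive and brightfield detects B of them, the missed fraction is (F − B)/F. Calculate it at every time point, since its size here is unknown, and plot F over all cells scored.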